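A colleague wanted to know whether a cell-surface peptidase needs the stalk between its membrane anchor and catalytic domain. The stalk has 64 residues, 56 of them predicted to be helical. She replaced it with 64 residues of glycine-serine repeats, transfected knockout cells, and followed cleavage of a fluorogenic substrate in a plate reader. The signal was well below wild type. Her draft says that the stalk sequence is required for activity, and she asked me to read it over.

The claim is premature, because her construct changes geometry along with sequence. A helix advances about 1.5 Å per residue, whereas an extended chain advances about 3.5 Å. Her linker can therefore reach roughly twice as far as the stalk. Linkers can fail by being too long as well as too short, and one half this size might work. I suggested the following revision.

1. Estimate an intermediate length from the structure prediction as (1.5 × helical residues ÷ 3.5) + nonhelical residues. Here that is 24 + 8 = 32. The formula is unvalidated and matches only maximum reach, since flexible chains coil.

2. Build linkers of 4 and 32 residues to accompany the 64. The 32 is the most important addition, although the evidence for favoring about half is narrow and her own series must decide.

3. Express all three beside wild type in the knockout cells. Measure product formation by intact cells, and divide lysate activity by enzyme abundance. Count cleaved species likely to contain the whole catalytic domain, or specific activity may be inflated.

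4. Stain with endoplasmic reticulum and Golgi markers, and check arrival at the surface. A weak construct held in the reticulum may have a folding or transport defect that another length avoids.

5. Base the conclusion on whichever linker performs best. A single full rescue makes the native sequence unnecessary for activity under these conditions. If none rescues, try lengths on either side of the best. Cross-check with single-helix deletions and a soluble stalkless enzyme, which may work even if its anchored counterpart does not.

6. Assess stability by cycloheximide chase and assembly by co-immunoprecipitating differently tagged copies, since an active replacement can be defective in both.

Her revised draft should also note that rescue after transfection may be stronger than it would be at native expression.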